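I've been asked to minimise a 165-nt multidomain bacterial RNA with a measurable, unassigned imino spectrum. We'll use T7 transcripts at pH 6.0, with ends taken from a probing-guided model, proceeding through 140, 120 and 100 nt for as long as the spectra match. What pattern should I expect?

The plan presumes a single threshold, with everything below it broken. But material left by a cut can disable a portion that would work alone. A kinase sometimes labels a short protein fragment while missing the same sites in a longer one, possibly through misfolding.

My 120-mer might likewise retain half a helix, which would probably mispair, while something shorter folds properly. I'd wrongly report 140 nt as the minimum.

So I shouldn't count on a steady decline. Native folding can come back, and can turn on one or two end nucleotides invisible to modelling and probing, though the evidence is thin. I'll score a 10-nt ladder for new and missing imino peaks, carry on below failures with asymmetric cuts, and cross each promising boundary one nucleotide at a time, seeking all core peaks and nothing new.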